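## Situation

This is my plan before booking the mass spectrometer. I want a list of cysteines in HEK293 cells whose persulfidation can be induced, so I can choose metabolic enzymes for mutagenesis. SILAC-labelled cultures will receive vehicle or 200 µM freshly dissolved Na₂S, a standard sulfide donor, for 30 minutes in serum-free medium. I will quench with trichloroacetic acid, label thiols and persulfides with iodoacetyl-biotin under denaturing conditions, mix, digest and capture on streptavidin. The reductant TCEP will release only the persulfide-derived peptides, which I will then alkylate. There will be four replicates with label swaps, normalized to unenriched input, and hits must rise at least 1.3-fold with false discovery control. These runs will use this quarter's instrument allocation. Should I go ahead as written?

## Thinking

Let's follow the sulfur from the bottle to the peptide. Ten millilitres at 200 µM contains 2 µmol of sulfide, against perhaps 0.1 µmol of protein thiol in a dish, so the dose looks generous. However, roughly a quarter is H₂S at this pH, and it escapes from shallow medium over minutes. With a half-life of five to ten minutes, only about 2 to 12% remains at harvest.

Then there is the question of what it reacts with. Sulfide cannot persulfidate a reduced cysteine without an oxidation step. It needs a sulfenic acid or disulfide on the protein, or must itself become sulfane sulfur. Cytosolic cysteines are overwhelmingly reduced, and a fresh solution minimizes the polysulfide contaminants that could do the job. Mitochondrial sulfide quinone oxidoreductase does generate glutathione persulfide, so some induction is plausible. But that supply fades with the sulfide, while thioredoxin and glutathione systems keep removing the product. By 30 minutes, many sites could be near baseline, although results differ between labs, and sulfide salts have clearly raised total persulfidation in other cells treated for longer.

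Could the detection be the bigger weakness? Acid quenching and denaturation should limit sulfur exchange, and label swaps and input normalization deal with labelling and abundance effects. TCEP can also release peptides that are disulfide-linked to a biotinylated partner, but much of that background should be shared between arms. None of these threatens the whole list as a weak stimulus does. If the typical rise is 1.1-fold, four excellent replicates will return almost nothing and use up your quarter.

Since you want inducible cysteines, you are free to supply sulfur that is already oxidized. Na₂S₂ transfers it directly to thiols, although the hits will then show susceptibility to polysulfide, without establishing regulation by endogenous H₂S.

So I wouldn't book it as written. I am sure of the chemistry, and consider a thin list a substantial risk. Switch to Na₂S₂, starting around 50 to 100 µM for ten minutes, and compare it with vehicle and your original treatment by capturing undigested proteins and running the TCEP eluates on a gel. Commit the allocation once that shows a clear, repeatable increase.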